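An entry requirement modelled on typical specimens shuts out real ones that are small or unusual.

Single mammary cells grown in gel are often scored as progenitors only if they make a visible organoid. Some make clones too small to see. Replating every well into a colony assay reveals them, and shows that clone size can masquerade as progenitor frequency.

Members of a membrane complex are often accepted only if each protein drags down the other during antibody capture. Real partners frequently succeed in just one direction, possibly because a tag is buried. In both cases, one test overrules all other evidence.

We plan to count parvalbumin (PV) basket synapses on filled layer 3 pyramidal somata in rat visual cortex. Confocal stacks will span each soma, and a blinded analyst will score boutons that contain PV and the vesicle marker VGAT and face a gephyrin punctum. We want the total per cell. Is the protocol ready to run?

Here too, a single property is compulsory, so any class that lacks it will vanish from the count.

| Case | Requirement | Overlooked |
|---|---|---|
| Mammary cells | Visible organoid | Small clones |
| Complex | Two-way capture | One-way partners |
| Cortex | Gephyrin | Synapses with little scaffold |

Suspect a low total, weighted towards large boutons. In mouse neocortex, roughly 20–35% of verified somatic inhibitory synapses can lack detectable gephyrin. Labs disagree about this, and rat tissue needs its own check.

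Revise the plan first. A protein partner can be tested in the other direction, but a bouton needs a different marker, since contact alone admits bystanders. Find PV/VGAT boutons with gephyrin hidden, and accept those with GABA-A receptor α1 between bouton and soma. Validate distance limits against shifted-channel controls. Score gephyrin separately, and examine some negative contacts by serial electron microscopy before calling the totals absolute.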